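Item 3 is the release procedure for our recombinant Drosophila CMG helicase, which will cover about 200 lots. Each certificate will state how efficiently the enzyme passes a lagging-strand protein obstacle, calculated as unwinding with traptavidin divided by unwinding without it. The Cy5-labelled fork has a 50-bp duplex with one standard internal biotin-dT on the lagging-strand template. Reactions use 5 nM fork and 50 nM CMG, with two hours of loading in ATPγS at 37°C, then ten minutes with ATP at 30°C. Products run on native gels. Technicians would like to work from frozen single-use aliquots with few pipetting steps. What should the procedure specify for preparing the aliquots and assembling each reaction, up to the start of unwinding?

The certificate reports a ratio, so I want its two reactions to share as much history as possible. The convenient arrangement would be two frozen stocks, one of bare fork and one with traptavidin already bound. But those would be dispensed, frozen and thawed separately, and any difference in recovered DNA or aggregation would become a standing bias across 200 lots. They would then spend two hours loading CMG under different conditions. A biotin inside the duplex needn't obstruct the 3′ tail, but if the bound protein changed productive loading at all, I would record that as a change in bypass.

Loading once and splitting afterwards removes both differences, and also shares any enzyme decay or slow unwinding in ATPγS. Can traptavidin bind that late? It associates more slowly than streptavidin, but ten minutes at several hundred nanomolar should be ample for an accessible biotin. That excess also makes it unlikely that one tetramer bridges two forks. The cost is one short incubation, while the technicians set up only one loading reaction.

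Spontaneous loss of the obstacle hardly worries me, since traptavidin dissociates far too slowly to matter over ten minutes at 30°C. Failure to bind is more serious, because inactive traptavidin or unbiotinylated fork would make the reactions identical and give every lot an excellent score. The native gel can expose that directly through the mobility shift of the starting fork.

I would freeze single-use aliquots of bare fork in loading buffer, with CMG, ATPγS, traptavidin and ATP start mix each separate. Combine 5 nM fork, 50 nM CMG and ATPγS, load for two hours at 37°C, then split. Add traptavidin to 500 nM or matched buffer, hold both for ten minutes at 30°C, and start with ATP. Require an essentially complete traptavidin shift in a sample withheld from ATP. I am fairly confident in this design.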